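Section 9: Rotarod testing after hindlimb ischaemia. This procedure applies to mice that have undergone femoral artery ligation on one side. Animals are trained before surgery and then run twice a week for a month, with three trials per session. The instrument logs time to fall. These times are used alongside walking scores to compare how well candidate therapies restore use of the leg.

1. **Record whether the mouse tried before recording its time.** Even trained animals may refuse, and scoring them as zero adds variance and shrinks group differences.
2. **Fix the criterion and analysis before surgery.** An attempt means grasping with the forepaws and working to stay on. This requires healthy forelimbs.
3. **Score blind and film each trial.** The criterion is unvalidated, so a second blinded rater should check it.
4. **Keep the times from all attempts.** Enter 0 s when a mouse tries but cannot support itself, because dropping these overstates recovery.
5. **Rest and retry up to twice after a jump or no effort.** Check pain, illness and cage-lid grip to find physical causes. Code persistent non-attempts as refusal, with latency blank.
6. **Average attempted trials only.** A session without attempts is missing, since ability went unmeasured.
7. **Report refusals by group and week, then reanalyse with them as zeros.** Refusal may reflect impairment, so state whether the conclusion changes.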